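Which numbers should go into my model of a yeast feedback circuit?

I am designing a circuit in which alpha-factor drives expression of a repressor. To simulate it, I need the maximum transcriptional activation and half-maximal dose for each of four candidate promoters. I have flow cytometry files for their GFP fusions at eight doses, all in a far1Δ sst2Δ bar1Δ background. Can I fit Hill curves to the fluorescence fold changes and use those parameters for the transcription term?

A direct fit would probably overstate maximum activation, could shift the half-maximal dose, and might give an unregulated promoter a convincing response curve. Fluorescence fold change is the promoter's own change multiplied by a general rise in reporter per cell. That rise can reach roughly three- to fourfold in sensitized strains. It needs Ste12 and grows with dose, so it has a curve of its own. Your far1Δ cells escape arrest, but they still shmoo and accumulate extra reporter.

Above all, measure that general curve, because dividing every point by one constant will not remove it.

1. Build PGK1 and TDH3 promoter fusions with the same GFP, locus and background. Run them and a strain without GFP beside your candidates at all eight doses and every sampling time.
2. Collect side scatter (SSC), which tracks size and morphology, with gates wide enough for shmooing cells.
3. At each dose, subtract the matching autofluorescence to obtain F, and calculate R = F(dose)/F(no pheromone).
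4. On a linear scale, take N = F/SSC and calculate N(dose)/N(no pheromone).
5. Inspect the normalized constitutive curves, which should lie flat near one. If they do not, scatter is an inadequate correction.
6. Estimate the general rise B from the constitutive strains' raw ratios at each dose and time. Cross-check your normalized curves against R/B, propagating replicate error in both R and B.
7. Fit only those corrected curves that depart clearly from one. A curve that stays near one shows no detectable specific regulation, while one that falls below it suggests repression. Verify either direction of change with mRNA measurements.

Report both sets of curves. The mechanism of the general rise is unresolved, so represent it as a separate empirical factor. Keep that factor in the model, because the extra protein is real and your repressor may accumulate too.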